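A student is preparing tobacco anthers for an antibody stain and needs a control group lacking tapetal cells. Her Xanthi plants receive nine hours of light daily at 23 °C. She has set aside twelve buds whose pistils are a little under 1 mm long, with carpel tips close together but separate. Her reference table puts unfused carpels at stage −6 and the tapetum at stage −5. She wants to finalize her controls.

**1. What is wrong with the customary step of reading anther stage from the carpels?**

Carpel closure is slow enough to span more than one anther stage. On short days, the inner tapetum is present some two days ahead of fusion. Her buds probably have it already, although they may still lack the outer tapetum.

**2. How should she choose valid controls?**

She should section a range of buds, including much younger ones whose carpels are barely arching. Within each, she records inner tapetum, outer tapetum and carpel fusion independently, counting tips as unfused while their epidermises remain distinct. She measures these small pistils in sections and plots every feature against length. Controls come from below the length at which the inner tapetum first appears.

**3. Should she discard a bud that scores as both −6 and −5?**

She should keep it in the plot, since it shows that open carpels persist after the tapetum forms. The timing is only thinly documented and can shift with genotype and conditions, so she should also confirm each control in a neighboring section.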